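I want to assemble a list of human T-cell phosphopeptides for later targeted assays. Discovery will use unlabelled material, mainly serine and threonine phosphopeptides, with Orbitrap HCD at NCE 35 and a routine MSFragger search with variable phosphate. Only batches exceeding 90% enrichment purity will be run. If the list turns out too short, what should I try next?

Poor enrichment would be most people's first guess, but your purity requirement excludes it. Notice instead that the software expects a group to stay attached through a process that tends to remove it. Predictions then miss the real signal, and keeping them alongside better ones probably raises the bar for every match.

Your collision energy dislodges most phosphates, so potential targets can be recorded yet never identified. Merely adding labile offsets would recover only part of that loss.

Replace variable phosphate altogether. Around NCE 35, offsets alone give roughly 15% more label-free spectrum matches than a hybrid of the two, though expect a smaller gain in distinct peptides. In labile mode, set 0, 79.96633, 159.93266 and 239.89899 on S, T and Y, covering up to three phosphates. Use delta mass localization, a −18.01056 fragment remainder and neutral loss removal. Filter to 1% FDR, and localize with PTMProphet in lability mode before choosing targets.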